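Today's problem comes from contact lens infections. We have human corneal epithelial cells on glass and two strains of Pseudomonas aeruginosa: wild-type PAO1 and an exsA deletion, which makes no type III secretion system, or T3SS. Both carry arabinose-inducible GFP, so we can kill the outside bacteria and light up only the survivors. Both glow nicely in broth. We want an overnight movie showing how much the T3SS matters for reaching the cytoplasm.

Film that experiment as it stands, and you will probably underestimate the T3SS. Inducing this plasmid with arabinose can reduce secretion, so fewer wild-type bacteria spread through the cytoplasm. The mutant sits in vacuoles either way, and the strains drift together even though brightness and viable counts look fine.

So label them differently. Replace the wild type's plasmid with a T3SS-promoter GFP reporter, which needs no inducer. The mutant cannot activate that promoter and keeps its inducible GFP.

Infect at a multiplicity of 10. Three hours later, switch to medium with 200 µg/mL amikacin and propidium iodide. At 3.5 hours, give only the mutant 1% L-arabinose. Film hourly from 4 to 20 hours, scoring location in invaded cells that exclude the dye. Never compare brightness across promoters.

What does this cost you? The reporter misses T3SS-off bacteria and undercounts those in vacuoles, so your conclusion concerns T3SS-expressing bacteria. And since the evidence rests on one background and one construct, first compare wild-type spread under both labels yourself.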